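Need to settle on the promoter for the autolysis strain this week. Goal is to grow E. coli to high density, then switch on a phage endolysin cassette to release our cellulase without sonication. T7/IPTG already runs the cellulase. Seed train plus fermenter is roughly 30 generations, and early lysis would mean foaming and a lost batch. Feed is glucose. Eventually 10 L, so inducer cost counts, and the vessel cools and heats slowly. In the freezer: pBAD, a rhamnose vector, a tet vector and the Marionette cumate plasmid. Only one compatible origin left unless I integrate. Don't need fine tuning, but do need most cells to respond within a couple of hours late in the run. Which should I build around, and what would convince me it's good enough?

I'd build around the Marionette cumate plasmid. It has fairly low leak, works in glucose, and 100 µM cumate is only about 165 mg for 10 L. Glucose represses pBAD and rhamnose, making late induction dependent on keeping the feed limiting. Tet is a good fallback, although anhydrotetracycline costs more and is light sensitive.

Use your remaining origin, checking that it matches the plasmid, and keep the supplied cassette together. Its evolved repressor, CymR^AM, carries S110G and A171V, which increase cumate sensitivity but can also raise leak. Since early lysis costs you a batch, build a version with Ser110 and Ala171 restored alongside it, keeping P_CymRC and the other codons. That tightens the off state on pBBR1 but may not on your origin, so compare the two. Build three RBS strengths and take the weakest that lyses well. Integrate if they all leak too much, accepting that single copy may slow lysis.

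Check that the cassette includes a holin or that the endolysin exports itself, because most cannot otherwise reach the cell wall. Endolysin alone is safer during growth, but needs a permeabilization step at harvest.

I'd be convinced by these tests, with the cutoffs as working targets:

1. Uninduced cultures match an empty-vector control for growth and supernatant cellulase, including during IPTG induction. Assay the supernatant because OD can hide modest lysis.
2. Three independent clones still lyse after 40 generations in production medium. Leak selects for broken cassettes, so healthy growth alone proves little. Plate with and without cumate before and after passaging, aiming for under 1% escapers, and sequence a few survivors.
3. In a dense, glucose-fed bench run after the full cellulase induction, cumate makes over 90% of cells propidium iodide positive or visibly lysed within two hours.
4. That run releases at least 80% of the activity you get by sonication, and the enzyme stays stable through your harvest time.

The third test is the likeliest to fail, since T7 expression drains the capacity to make another protein. If it does, add cumate earlier, try 200 to 500 µM, and keep feeding until lysis starts. Have antifoam and a nuclease with magnesium ready, and cut the feed and airflow as dissolved oxygen jumps.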